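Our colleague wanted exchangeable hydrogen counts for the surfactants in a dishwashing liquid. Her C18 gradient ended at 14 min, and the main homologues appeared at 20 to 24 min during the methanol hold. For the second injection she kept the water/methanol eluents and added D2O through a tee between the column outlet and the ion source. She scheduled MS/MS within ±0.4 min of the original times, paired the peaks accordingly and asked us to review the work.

Her schedule is sound. Late surfactants need special treatment when the separation itself runs in D2O/MeOD. Under those conditions, compounds with a polar head and long apolar tail can move from the hold to near the gradient's end, up to about 10 min earlier, and acquisition must start before the gradient finishes.

Her D2O entered after the column. The stationary phase saw the same solvents in both injections, so the cause of that shift is absent and there is no reason to widen the windows. A standard will reveal any small timing offset from the tee.

She should carry on with the ordinary mass checks. With n exchangeable hydrogens, full exchange adds (n−1) × 1.00628 in negative mode and (n+1) × 1.00628 in positive mode. Because ordinary solvent is still present, exchange may be incomplete, so she should compare the isotope pattern with that of a known compound. She should also rule out carbon-13, which sits 0.0029 Da below one deuterium shift. Pairs with matching accurate masses and fragments can be accepted at their original times.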